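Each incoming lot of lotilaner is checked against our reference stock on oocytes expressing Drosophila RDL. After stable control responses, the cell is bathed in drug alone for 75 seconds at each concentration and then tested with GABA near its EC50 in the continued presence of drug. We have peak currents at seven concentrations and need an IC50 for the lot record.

The drug is present for 75 seconds before each test pulse, which settles how to analyze these peaks. Lotilaner can potentiate when it reaches unexposed receptors together with low GABA, giving a first peak near 130% and later ones near 70%, unlike fipronil, which inhibits at once. Here first contact is over before the measurement starts. No overshoot is expected, and an ordinary inhibition fit is right.

1. Express each peak as 100 × test peak / control peak from the same cell, to remove differences in expression.
2. Include the first concentration like any other, since it also followed preincubation.
3. Fit remaining current = 100 / [1 + (concentration / IC50)^h], where h is the Hill slope. A steadily falling curve suits this protocol.
4. Compare the result with the reference stock under identical timing and GABA concentration, because conditions affect apparent potency. Expect a few tens of nanomolar.
5. Enter the value as a preincubation IC50, so readers know what it describes. The lot check needs no additional onset recordings.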